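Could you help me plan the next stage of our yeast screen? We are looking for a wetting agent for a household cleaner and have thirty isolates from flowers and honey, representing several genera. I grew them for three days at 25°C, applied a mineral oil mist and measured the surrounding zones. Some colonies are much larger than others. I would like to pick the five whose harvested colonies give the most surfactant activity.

Before discarding any, measure the harvested material directly. Different genera may make different surfactants, and oil zones favor those that travel readily. A yeast that keeps its product nearby could look mediocre and still yield your best extract. The evidence for such reversals is slim and comes from bacteria, so run both assays on all thirty.

First, prepare paired plates from three independent cultures of each yeast under your usual conditions. Use one plate per pair for oil zones.

Next, transfer the unsprayed colony into 500 µL of sterile water and give it 10 seconds on the vortexer. Since growth varies, adjust the suspensions to one optical density as a rough match for biomass.

Then lay 20 µL drops on flat Parafilm and photograph them after one minute. Include water, 1% SDS and, if available, a nonproducing yeast. Convert diameters to relative spreading with (sample − water) / (SDS − water). If the leaders plateau, try twofold dilutions.

Finally, choose your five by spreading, counting differences within replicate error as ties. Recheck any whose zones disagree, and keep both figures, because water may leave very hydrophobic products behind.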